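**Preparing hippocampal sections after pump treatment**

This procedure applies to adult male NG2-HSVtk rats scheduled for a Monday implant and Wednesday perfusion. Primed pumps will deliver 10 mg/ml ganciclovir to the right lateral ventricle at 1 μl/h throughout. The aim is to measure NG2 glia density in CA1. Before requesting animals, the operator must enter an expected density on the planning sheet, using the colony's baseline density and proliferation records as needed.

1. **Enter less than 1% of baseline density.** Two days of this treatment removes over 99% of hippocampal NG2 glia in these rats.
2. **Leave the proliferation records out of the calculation.** The drug mainly kills dividing cells, and under 1% divide at rest, but that figure applies to undisturbed tissue. Using it predicts far too many survivors. The rapid loss probably occurs because cells divide to replace dead neighbors and then die in turn.
3. **Assign transgenic littermates to drug or vehicle for the same two days.** Results differ between labs, so our depletion needs its own check.
4. **Count NG2+/Olig2+ cells per unit area in the right CA1.** Olig2 separates the glia from NG2-expressing pericytes, and depletion is stronger on the infused side.
5. **Divide treated density by vehicle density.** This gives the surviving fraction to record beside the forecast.
6. **Set aside sections for a neuronal stain.** Substantial neuronal damage and loss accompany the ablation, so handle Wednesday's samples as injured hippocampus.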